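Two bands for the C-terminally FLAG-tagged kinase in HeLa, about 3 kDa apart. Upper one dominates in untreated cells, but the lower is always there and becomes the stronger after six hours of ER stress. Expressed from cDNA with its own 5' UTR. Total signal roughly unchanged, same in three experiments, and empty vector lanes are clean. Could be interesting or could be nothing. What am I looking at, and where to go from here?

You are most likely seeing two translation start sites. Both products retain the C-terminal FLAG, and 3 kDa means starts about 25 to 30 codons apart. ER stress causes eIF2α phosphorylation, which can shift start selection, particularly if the UTR has upstream open reading frames. Dephosphorylation is the main alternative, followed by N-terminal cleavage.

1. Look for a downstream in-frame ATG, or an upstream in-frame CTG or GTG, at that distance. A weak Kozak context at the first start supports leaky scanning.
2. Treat lysate with lambda phosphatase for 30 minutes at 30°C, with and without inhibitors. Collapse into the lower band means phosphorylation.
3. Mutate each candidate start separately. Losing one band with each mutation establishes alternative initiation, whereas a cleavage product would disappear with its precursor. Also try replacing the UTR with a strong Kozak context.
4. Repeat the stress with 200 nM ISRIB to test eIF2α dependence. Separately, add cycloheximide once the shift begins, since continued accumulation of the lower band implies conversion of existing protein.

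If the kinase enters the secretory pathway and you used tunicamycin, try PNGase F first, because 3 kDa is about one glycan.

It is worth pursuing if the endogenous kinase does the same. Check whether the extra segment carries a targeting signal, since the forms could localize differently.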